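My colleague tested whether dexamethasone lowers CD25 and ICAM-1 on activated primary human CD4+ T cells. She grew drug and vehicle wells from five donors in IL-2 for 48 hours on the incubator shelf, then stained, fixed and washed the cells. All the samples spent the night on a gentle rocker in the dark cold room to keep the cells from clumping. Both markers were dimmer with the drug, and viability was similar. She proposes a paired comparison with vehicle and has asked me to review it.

Go ahead with the paired comparison, and interpret the decrease as an effect of the drug. For each donor and marker, calculate log2(drug intensity / vehicle intensity), using single cells that were alive at staining. Report the mean across donors with its confidence interval, and show percent positive alongside it.

A rocker deserves attention when living, activated CD4+ T cells are cultured on it for days. That can lower surface CD25 and ICAM-1 even with IL-2 present, so a shift in baseline activation can be mistaken for a direct effect of lost contact. Reports of this differ among labs, and anyone culturing cells that way should check both markers against matched static wells.

Her cells, however, were fixed before they reached the rocker. They spent the whole treatment period standing still, and once fixed they could no longer change their activation state. Drug and vehicle samples also shared the same overnight storage. There is therefore no reason to add a rocked culture arm or to qualify the result for agitation. Her vehicle wells supply the right baseline.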